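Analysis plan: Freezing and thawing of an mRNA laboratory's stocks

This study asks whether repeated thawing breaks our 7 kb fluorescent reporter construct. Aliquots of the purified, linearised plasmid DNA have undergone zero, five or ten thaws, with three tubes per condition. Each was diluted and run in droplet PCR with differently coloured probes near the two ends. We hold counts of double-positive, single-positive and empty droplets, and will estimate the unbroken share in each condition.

The usual analysis reads separated ends as evidence of breakage. Its flaw appears with RNA, where reverse transcription, whether in a tube or in droplets, can miss a region and make an intact molecule look partial. Our aliquots contain plasmid DNA and enter PCR directly. With no reverse transcription to create that artefact, we will use the usual analysis.

For every well, we will calculate three occupancies. A is the negative natural logarithm of the fraction of droplets lacking the first signal, B is the equivalent for the second, and T is the equivalent for droplets lacking both. Linked molecules per droplet equal A + B − T, which discounts unconnected ends that land together. The unbroken share is that value divided by (A + B)/2.

We will treat tubes as replicates and report each condition's difference from the zero-thaw aliquots, with a confidence interval. A decline will be interpreted as breakage within the assayed span.

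Because performance reported elsewhere is mixed, we will check our baseline with gel-verified full-length DNA, aiming for under about 6% partial patterns.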